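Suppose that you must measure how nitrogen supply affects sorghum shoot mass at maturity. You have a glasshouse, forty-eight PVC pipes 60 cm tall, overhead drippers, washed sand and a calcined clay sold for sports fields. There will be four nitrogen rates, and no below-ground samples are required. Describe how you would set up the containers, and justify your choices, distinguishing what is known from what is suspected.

Model answer: Both container and medium are being borrowed from other uses, and the harvest gives no practical reason to put anything between them. However, materials that do their mechanical jobs can still affect growth. If they hold back every plant, they may conceal the response to a treatment.

It is known that soybean, wick-watered in sand and calcined clay, grows stunted and shallow-rooted in PVC pipes that lack a polyethylene sleeve. Chemicals from the pipe and altered water movement along its wall are only conjectures. Sorghum under drippers differs in both species and watering, so harm here is suspected and no more. If it occurs, growth might level off at a modest nitrogen rate, and the crop's requirement would be underestimated. Calcined clay is a separate risk, because a product with good water properties can still cause necrosis and premature death.

I would sleeve every pipe with polyethylene, including borders, and leave the bottoms open for drainage. Before considering bare pipes, I would compare replicated lined and unlined ones under the drippers, with ample nitrogen, measuring shoot mass and rooting depth. Smaller or shallower plants in bare pipes would show that sorghum needs the sleeve too. I would also raise well-fed sorghum to maturity in lined pipes with this exact clay, and accept the product only if the plants remained healthy throughout.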